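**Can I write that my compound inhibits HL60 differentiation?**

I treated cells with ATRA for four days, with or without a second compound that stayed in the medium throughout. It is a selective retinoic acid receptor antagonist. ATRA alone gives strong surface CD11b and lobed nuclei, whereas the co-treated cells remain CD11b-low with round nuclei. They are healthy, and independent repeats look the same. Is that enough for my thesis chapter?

**Best answer:** Yes. Those two readouts can suggest a false block when a treatment disturbs prenylation, as continuous L-778,123 does. Differentiating cells then keep round nuclei and apparently cannot deliver CD11b to the membrane, so you would need granulocytic mRNAs and a washout to decide.

Your compound selectively antagonizes the receptor through which ATRA starts differentiation, which gives you no reason to suspect a delivery problem. Compare CD11b on live cells with your untreated and ATRA controls, show the nuclei as supporting evidence, and report that differentiation is inhibited.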